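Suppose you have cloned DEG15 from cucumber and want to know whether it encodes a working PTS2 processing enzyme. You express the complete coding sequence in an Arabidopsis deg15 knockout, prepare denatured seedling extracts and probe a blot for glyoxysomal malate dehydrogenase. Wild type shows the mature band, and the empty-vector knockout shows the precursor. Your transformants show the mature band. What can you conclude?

You can conclude that the cucumber protein restores processing. Some of you will hesitate over the substrate, so let us recall when that worry applies. If you mix this precursor with a purified protease, its junction is cut so readily that even a nonspecific enzyme can make the mature form. That is why a bacterial DEG15 preparation has to prove itself on thiolase and citrate synthase precursors.

But where did our cleavage happen? It happened inside the plant, before extraction, and there the maturation of malate dehydrogenase depends on DEG15. Look at the empty-vector lane. Those seedlings have all their other proteases, and the precursor remains uncut. Supply the cucumber gene, and the mature protein returns.

So read this as you would any complementation experiment. Check that loading is comparable, confirm the pattern in independent transformants, and compare the proportion of mature protein with that in wild type to judge how complete the rescue is. Then report that cucumber DEG15 substitutes for the Arabidopsis enzyme in this processing step.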